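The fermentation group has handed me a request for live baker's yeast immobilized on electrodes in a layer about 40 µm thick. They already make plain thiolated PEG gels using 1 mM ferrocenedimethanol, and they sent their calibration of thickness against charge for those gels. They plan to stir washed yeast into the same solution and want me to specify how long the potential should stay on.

Most people would read the charge off that calibration and run until it had passed, adding time if the layer looked thin. I doubt that will work once yeast go in. Living cells probably turn oxidized mediator back into its reduced form, sustaining current while starving the crosslinking reaction. With E. coli, little gel grows below about 2 mM, even at modest loading. That mechanism is inferred and the number may not transfer to yeast, so I need my own calibration.

I'll begin at 5 mM and +0.8 V with yeast at the intended density, then work down to 0.5 mM, using times from 10 to 120 s and a fixed settling interval. Confocal stacks of rinsed, fluorescently labeled gels will give me thickness and cell counts to set against Q = ∫I dt at each concentration. Rising charge with no added thickness means oxidant delivery is too slow and calls for more mediator. If yeast-sized inert beads allow gelation in that same solution, the cells are implicated. I'll pick a concentration well clear of the stall, and only then time it for 40 µm.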